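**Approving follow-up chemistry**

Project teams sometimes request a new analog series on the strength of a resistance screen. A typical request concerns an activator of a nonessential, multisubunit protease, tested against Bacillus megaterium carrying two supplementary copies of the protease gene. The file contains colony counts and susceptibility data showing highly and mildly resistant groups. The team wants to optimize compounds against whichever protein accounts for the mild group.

1. Compare resistance frequencies with the parent's. Supplementary copies may reduce nothing, because one gene's assembly-defective missense subunits can capture healthy subunits in dead complexes.
2. Request each locus's protein contribution during treatment. A drug-induced native gene can overwhelm the others, so its mutants resist strongly while added-copy mutants resist mildly.
3. Sequence every copy and promoter individually in both groups. Mild resistance alone does not identify another protein, and this pattern rests on limited evidence.
4. Defer chemistry unless isolates with entirely intact copies lead to a confirmed second target. Otherwise, you may be pursuing the same protease.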